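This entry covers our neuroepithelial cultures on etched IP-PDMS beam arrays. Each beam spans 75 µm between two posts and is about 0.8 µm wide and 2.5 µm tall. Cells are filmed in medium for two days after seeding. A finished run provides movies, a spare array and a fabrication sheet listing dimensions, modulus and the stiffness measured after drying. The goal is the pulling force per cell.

Forces taken straight from the sheet's stiffness could be about six times too high, because these beams soften on immersion.

1. Submerge the spare array and mount it at 90°, so the AFM pushes an edge beam the way cells pull.
2. Select a calibrated tipless cantilever with stiffness k_c within threefold of the expected wet value, so both parts bend measurably.
3. Record slow curves on rigid substrate and at midspan to separate probe bending from beam bending. With S as the rigid-to-beam slope ratio and θ as cantilever tilt, k = k_c/[(S − 1)cos²θ].
4. Recheck in warm medium over two days. Expect little further change, but that expectation and the sixfold factor rest on one design.
5. Keep the wet value even if calculations disagree. It can exceed predictions without prestress by three to eight times, so those models must not replace or rescale it.
6. Apply F = kδ to live midspan deflections, since fixation distorts beams. Check linearity over that range, and use the measured curve if it bends.
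7. Accept only singly loaded beams that recoil. Revisit the calibration if averages reach tens of nN, because several nN is typical.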